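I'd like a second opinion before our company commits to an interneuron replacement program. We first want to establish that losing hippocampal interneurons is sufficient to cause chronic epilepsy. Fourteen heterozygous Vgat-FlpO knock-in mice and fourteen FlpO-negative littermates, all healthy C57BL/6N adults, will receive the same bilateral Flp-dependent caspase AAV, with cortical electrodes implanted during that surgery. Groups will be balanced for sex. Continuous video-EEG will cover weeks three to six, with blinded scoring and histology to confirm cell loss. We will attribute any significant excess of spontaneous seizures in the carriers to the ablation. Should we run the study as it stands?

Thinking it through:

What does each mouse actually receive? Both groups get the virus, needle tracks and electrodes. Surgical injury, vector toxicity and any Flp-independent caspase leak should therefore be shared. Could virus reach inhibitory cells outside the hippocampus? It could, but the planned histology can show that.

Which seizures reach the record? Cortical electrodes may miss focal hippocampal events. That would mostly hide an effect. Starting at week three leaves out most acute surgical seizures, though the result only speaks to persistence through week six.

What else travels with the carriers? The knock-in allele does. It sits in the gene for the transporter that loads GABA into vesicles. It has been present in inhibitory neurons throughout the brain since development. Even an insertion designed to preserve a gene can reduce its expression or alter its product. Here that could weaken inhibition without killing any cells.

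Does being healthy and heterozygous rule this out? One normal copy makes a large defect unlikely. But occasional seizures are easy to miss without EEG, and a mild susceptibility might emerge only after hippocampal injection. The negative littermates cannot reveal that, because they lack both the allele and the ablation. Histology cannot either. It would confirm cell loss whichever caused the seizures.

How much does this matter? I cannot say that this line has seizures, and ablation may well cause them. Still, the confound lies directly in the pathway under test. A modest excess could come from the allele and send the company after the wrong cause.

I would not run it unchanged. Add about fourteen FlpO carriers given a matched Flp-dependent control AAV without caspase, with identical surgery and recording. Randomize carriers between the two viruses. Attribute seizures to ablation only if the caspase carriers exceed these control carriers. If the controls also stay seizure free, the case for sufficiency is much stronger.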